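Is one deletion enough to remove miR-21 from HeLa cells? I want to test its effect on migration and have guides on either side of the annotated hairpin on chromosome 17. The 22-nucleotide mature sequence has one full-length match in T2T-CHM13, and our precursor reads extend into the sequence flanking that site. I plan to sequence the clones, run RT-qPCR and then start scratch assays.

Delete the hairpin on every allele and confirm loss of mature RNA against parental cells, as planned. Extra sources become a concern when a short microRNA also matches ribosomal DNA, which older assemblies largely omit. That applies to miR-1275 and miR-4466, although labs disagree on whether the repeats yield mature RNA, so such matches need testing in your own cells. Your sequence occurs once in a complete assembly, and its precursor reads come from that site. Expect the signal to disappear, and move on to the scratch assays when it does.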